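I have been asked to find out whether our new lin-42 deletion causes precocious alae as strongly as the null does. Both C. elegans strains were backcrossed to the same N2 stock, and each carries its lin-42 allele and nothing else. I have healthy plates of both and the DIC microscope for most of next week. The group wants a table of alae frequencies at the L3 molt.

Could anything besides the alleles separate these strains? I would worry if either carried an integrated multicopy hypodermal reporter. In the null, scm::gfp can nearly abolish early alae, so a marked strong allele could pass for a weak one. But neither strain has a transgene, and DIC shows alae without fluorescence. There is no reporter to test, and I can compare them directly.

I will hatch eggs onto food at low density, because starvation weakens lin-42 phenotypes. Roughly three quarters of nulls arrest young, so about 500 eggs should give me 100 to score. That estimates a fraction near one half to within about ten percentage points.

Vulval invagination marks the L3 molt in nulls that keep growing. I will follow a few individuals through their molts to confirm that it also works for the new deletion.

Then I will record alae as absent, partial or complete, and compare the any-alae and complete-alae fractions with Fisher's exact test. I can read a clear difference as a difference in allele strength.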